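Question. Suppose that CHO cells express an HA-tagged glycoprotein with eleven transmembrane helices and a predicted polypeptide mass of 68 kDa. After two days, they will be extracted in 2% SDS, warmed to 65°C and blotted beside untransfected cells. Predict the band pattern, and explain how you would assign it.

Model answer. A fragile molecule is being processed vigorously before it is observed. Such processing can change its form, so the original is underrepresented. For example, sulfur-linked protein pairs can appear as single subunits, probably because the detection label splits them.

Here the change goes the other way, since hot SDS extraction encourages hydrophobic helices to aggregate. Even 65°C may leave a dominant, discrete aggregate slightly above 68 kDa, easily misnamed a glycoform. It may be only about 25% above the glycosylated monomer, which can run below prediction. Exact positions cannot be calculated.

Before assigning either, I would extract membranes overnight in 1% dodecyl maltoside at 4°C, denature overnight in reducing sample buffer without heat, and run both preparations together. An aggregate should diminish in the gentle lane as the monomer strengthens.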